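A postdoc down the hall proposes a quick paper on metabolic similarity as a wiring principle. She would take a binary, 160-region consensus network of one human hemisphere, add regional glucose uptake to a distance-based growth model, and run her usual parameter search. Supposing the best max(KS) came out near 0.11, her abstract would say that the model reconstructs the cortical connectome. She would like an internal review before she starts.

Minimizing max(KS) and reporting the winner is the customary route, and it would support a statement that four distributions look realistic. It would not support her abstract. The Kolmogorov–Smirnov distances for degree, clustering, betweenness and edge length take no account of which regions carry the values. Human cortical models can fall within the range of scores between real people while putting hubs in the wrong regions and omitting over nine tenths of a hemisphere's long edges. Even the short edges are not certified, since realistic clustering and lengths can arise from the wrong connections.

I recommend the following additions, of which the second and third matter most.

First, she should draw 100 binary networks from each fitted model, keeping the 160 regions and the observed number of edges, and score them all.

Second, she should correlate simulated and observed degrees region by region, using Spearman's coefficient. A weak correlation means the hubs are misplaced, however good the histogram looks.

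Third, she should divide connections into those under 30 mm, those from 30 to 90 mm and those over 90 mm. Each band needs the proportion of observed edges reproduced and the proportion of simulated edges that are spurious.

Fourth, she should repeat the fit with distance alone, and with glucose uptake replaced by 20 random maps that have each undergone five passes of neighbor averaging. Smooth random features can score as well as biological ones, so 0.11 by itself says nothing specific about metabolism.

Fifth, she should obtain max(KS), Jaccard edge overlap and degree correlation between pairs of actual participants, using the same atlas and density, and compare her model on all three.

These steps reveal bad placement but will not correct it. Values near the participant pairs would show that her score conceals no such failure. She should draft the abstract with "matches the network's distributions," and strengthen it only if placement nears that level and exceeds both baselines.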